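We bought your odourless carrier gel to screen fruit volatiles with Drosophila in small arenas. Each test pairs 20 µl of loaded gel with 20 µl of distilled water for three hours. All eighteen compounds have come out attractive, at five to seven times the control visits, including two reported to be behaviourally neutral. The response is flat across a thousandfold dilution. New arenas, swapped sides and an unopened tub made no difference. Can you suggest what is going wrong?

The flies are most likely responding to the gel itself. They can visit and linger at a plain gel droplet far more than at water, even when it has no food value, so water sets the baseline too low. A flat response across eighteen compounds and a thousandfold dilution also points to something they all share. We would consider these causes:

1. The gel stays moist longer. A 20 µl water drop can dry up well within three hours, leaving the gel as the best drinking spot. Use blank gel as the control, since keeping the water from drying may not be enough. Give flies water during any starvation period and separately in the arena, and hold humidity around 60 to 70%.

2. The flies see the raised droplet, taste it or like its surface. An odourless carrier can still encourage investigation, feeding and repeat visits. Hide both sources behind fine mesh, out of the flies' sight and reach.

3. Loading adds a common attractant. Ethanol, if you use it, is a likely candidate because its amount usually stays constant across dilutions. Match the solvent on both sides and minimise it, using fresh solvent and clean tips.

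To separate these, run untouched gel against water, untouched gel against a water wick that stays wet, and mock-loaded gel against untouched gel. Use about ten arenas each, balance the sides, and score in 15 minute intervals.

If untouched gel also gets five to seven times the visits of water, the carrier alone could explain your results. A preference that grows as the drop dries and disappears against the wick indicates moisture. If it persists against the wick but disappears when you add mesh, contact or appearance is probably responsible. A preference for mock-loaded gel implicates the solvent or handling.

Before rescreening, confirm that blank against blank splits evenly and that gel loaded with apple cider vinegar beats the blank. Then try your two neutral compounds and a dilution series of one known attractant. The existing results can't establish attraction, so all eighteen will need retesting directly against mock-loaded gel.

If untouched gel still wins behind mesh with moisture matched, send us the lot numbers and results. Meanwhile, you can screen compounds in paraffin oil on filter paper against oil alone.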